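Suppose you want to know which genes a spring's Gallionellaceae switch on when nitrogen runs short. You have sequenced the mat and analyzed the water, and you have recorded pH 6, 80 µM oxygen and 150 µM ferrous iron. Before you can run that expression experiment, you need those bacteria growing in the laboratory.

Ask where they will come to rest. In liquid, they sink with their own oxides, and if they land on your FeS iron source, they find almost no oxygen. So pour a plain agarose base, set the FeS plug slantwise on one side, and leave a bare shelf to catch them. Cover it with liquid matching the spring's major ions. Begin with air overhead, because oxygen drops on the way down. Then measure oxygen and ferrous iron at the shelf, and adjust plug size or liquid depth until that spot resembles your spring.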